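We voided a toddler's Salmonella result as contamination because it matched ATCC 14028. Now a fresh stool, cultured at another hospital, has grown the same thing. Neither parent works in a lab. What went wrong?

The first result was almost certainly a true positive, and the mistake was treating a match to a control strain as proof of contamination. ATCC 14028 can cause disease, and its descendants circulate in people, livestock, produce and rivers, often with core genomes identical to laboratory stocks. Growth from a fresh stool at another hospital is strong evidence that the child is infected.

Reinstate the result with an amended report, phone the clinician today so the child can be reviewed, and notify public health. Keep both isolates and have the reference lab compare their whole genomes with each other and both hospitals' control stocks, especially if the match was only by serotype or MLST. SNP distance can confirm the lineage but not the source. Engineered markers indicate laboratory origin and newly acquired natural plasmids or prophages favour outside circulation, though most isolates have neither.

Public health should consider these sources:

1. Food or animals could have carried the strain. Ask about produce, poultry, reptiles, pet food and farm visits. Search surveillance databases for matches, but link cases only with shared exposures, since identical genomes occur in unrelated settings.

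2. Someone could have brought the laboratory strain home. Ask about siblings, carers and visitors, including students and biological waste handlers, since it can travel on contaminated hands and belongings.

3. An infected household or nursery contact could have passed it on, so ask about diarrhoea and test as indicated.

Log this as an incident and review other results voided for the same reason. In future, report such matches provisionally and request a fresh specimen, withdrawing them only with independent evidence of contamination, such as a handling link plus failed confirmation from the original stool.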